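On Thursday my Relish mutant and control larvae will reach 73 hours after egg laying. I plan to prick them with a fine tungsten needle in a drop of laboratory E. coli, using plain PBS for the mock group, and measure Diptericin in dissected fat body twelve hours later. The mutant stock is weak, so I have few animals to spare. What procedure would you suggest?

Puncture them under mineral oil, after briefly coating the infection group in concentrated E. coli. Either of your aqueous drops would risk gut and fat body erupting through the wound, however fine the needle, whereas oil helps retain them.

Mock and unwounded animals go directly into clean oil. Everyone stays in oil for ten minutes on ice before moving to food.

This advice reflects bench observation alone. Spare your mutants by using control larvae first to check the dose, organ protrusion and survival the following morning.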